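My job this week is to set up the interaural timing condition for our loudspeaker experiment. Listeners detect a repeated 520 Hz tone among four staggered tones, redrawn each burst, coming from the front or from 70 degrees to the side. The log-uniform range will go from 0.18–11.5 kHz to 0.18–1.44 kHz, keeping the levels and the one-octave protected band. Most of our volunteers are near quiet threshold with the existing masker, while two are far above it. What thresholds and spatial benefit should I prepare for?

Density gives me 10 log10(5/2), about 4 dB, but it says nothing about hearing the signal as a separate thing. With all four tones confined to three surrounding octaves, that easy separation will probably go. I will raise starting levels and limits for a shift of about 20 dB. The evidence for that number is thin, so a pilot comes first.

For each person, I will measure quiet threshold and a reference with four tones within a third of an octave of 520 Hz, at unchanged level and timing. That reference is my forecast for the low-pass, co-located threshold. Relative to quiet, my good listeners should worsen most. The other two may hardly move, which would tighten the spread.

I will interleave both ranges and include ten broadband tones to match the narrow condition's two tones per octave.

Spatial release will be co-located minus separated threshold within each range. It could grow from a few decibels to tens, because listeners near quiet previously had almost nothing to recover. Still, heavier masking does not promise release.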